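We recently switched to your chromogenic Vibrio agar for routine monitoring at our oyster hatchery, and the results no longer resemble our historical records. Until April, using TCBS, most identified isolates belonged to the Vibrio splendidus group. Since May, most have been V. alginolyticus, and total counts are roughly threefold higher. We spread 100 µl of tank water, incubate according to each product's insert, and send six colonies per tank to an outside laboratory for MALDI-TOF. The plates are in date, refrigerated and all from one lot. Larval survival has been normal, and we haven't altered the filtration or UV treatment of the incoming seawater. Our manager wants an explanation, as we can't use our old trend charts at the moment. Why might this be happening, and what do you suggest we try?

The likeliest cause is the method change, especially incubation temperature. Chromogenic Vibrio agars commonly specify 35 to 37°C, which favours V. alginolyticus and suppresses many V. splendidus group strains, so compare the two inserts. TCBS is also often more inhibitory, which could explain the lower historical counts. Seasonal warming could produce a real shift too, so check your water temperature records.

Spread the same samples in duplicate on both agars, incubating each at both 22 to 25°C for 48 hours and 35 to 37°C for 24 hours. Include your exact old conditions if different, and identify about 20 randomly chosen colonies per condition. If the old method also yields mostly V. alginolyticus, the population has probably changed.

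Normal survival is reassuring, but keep a cooler incubation routinely to detect V. splendidus group pathogens. Tell your manager the charts need a new baseline from May, and run both methods for six to eight weeks to see whether counts can be linked.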